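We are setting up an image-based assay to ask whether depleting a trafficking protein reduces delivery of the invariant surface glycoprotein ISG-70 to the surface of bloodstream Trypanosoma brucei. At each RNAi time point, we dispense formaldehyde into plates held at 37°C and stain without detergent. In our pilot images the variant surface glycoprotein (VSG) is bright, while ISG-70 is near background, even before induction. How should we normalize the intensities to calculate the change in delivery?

The usual first move is to subtract background and divide by VSG intensity, but that ratio would be meaningless here. Fixation at 37°C can erase ISG-70 staining while sparing VSG, so you could not detect a fall in delivery. The coat is thought to become cross-linked above ISG-70, and adding Triton will not restore access. Collect the samples again, chilling them before fixation.

1. At every time point, transfer cells immediately into five volumes of ice-cold PBS (pH 7.5) supplemented with 10 mM glucose and 40 mM sucrose.
2. Centrifuge and wash at 4°C, then resuspend in ice-cold buffer.
3. Add one volume of ice-cold 6% paraformaldehyde and allow 10 minutes at 0°C.
4. Wash twice, settle on poly-lysine, block for one hour with 5% BSA and 0.1 M methylamine, and stain.

Keep every sample equally cold, because partial warming could mimic a delivery defect. The effect is only qualitatively documented, so first confirm that uninduced cells give reproducible signal. Then express background-subtracted intensity relative to matched uninduced cells, and confirm any decrease by non-penetrating surface labelling.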